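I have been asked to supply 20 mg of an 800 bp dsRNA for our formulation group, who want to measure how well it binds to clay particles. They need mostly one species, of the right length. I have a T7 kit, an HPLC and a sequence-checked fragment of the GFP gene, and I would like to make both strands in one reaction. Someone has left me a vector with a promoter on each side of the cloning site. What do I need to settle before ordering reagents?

My biggest decision is the template. That vector would send polymerases toward each other through one insert, which is probably why such templates perform poorly in vitro. I can expect severalfold more from promoters that point away from each other and transcribe separate copies. At 20 mg, that justifies some cloning.

Reading left to right, I need three leftward terminators, the GFP fragment, a leftward T7 promoter, about 225 bp of spacer, a rightward T7 promoter, the fragment again, and three rightward terminators. Each terminator set can be T7, rrnB T1, T7. Both fragments must have sense on the top strand, because flipping one would leave me with two identical RNAs that cannot pair. If the supplier struggles with the repeats, I will join two separately made halves. Either way, I must confirm that both copies survive cloning.

Could I skip the terminators and cut at the outer target ends? I would keep the layout's yield advantage but get more apparent multimers, which my colleagues do not want. So I will cut in the backbone instead.

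My pilot will contain 250 fmol of template in 20 µL and run for two hours at 37°C. Before purifying, I will add DNase and RNase T1. Without that trimming, ragged single-stranded tails would undo the purity benefit of the terminators.

Only then will I read the absorbance, so unpaired RNA does not count. The mass in micrograms is A260 × 46.5 × dilution factor × volume in mL. On non-denaturing ion-pair reverse-phase HPLC, I will look for late peaks suggesting multimers, and also for shorter duplexes. My production volume is 20 mg divided by the full-length yield per millilitre of reaction.

Support for this design comes from a narrow range of conditions, and a longer incubation might shrink its lead. I can check by putting the fragment in the old vector and running both together.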